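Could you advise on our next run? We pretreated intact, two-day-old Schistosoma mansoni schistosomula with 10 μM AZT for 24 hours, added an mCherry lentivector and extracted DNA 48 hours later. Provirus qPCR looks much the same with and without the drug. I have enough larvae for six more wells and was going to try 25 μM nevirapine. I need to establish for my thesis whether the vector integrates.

Expect nevirapine to leave the signal roughly unchanged too, although it needs no activation. Limited evidence indicates that antiretrovirals can fail to lower provirus signal in intact schistosomula despite integration.

Give three wells active, DNase-treated vector and three a matched dose heated at 65°C for two hours. Measure early and late cDNA at 24–48 hours, then sequence vector–genome junctions, looking for the long terminal repeat's terminal CA directly against host DNA. If heating abolishes the signal and those junctions are present, you have support for integration regardless of the drugs.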